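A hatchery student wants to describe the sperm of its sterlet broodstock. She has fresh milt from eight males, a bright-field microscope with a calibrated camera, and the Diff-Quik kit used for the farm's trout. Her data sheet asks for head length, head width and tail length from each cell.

**Which preparation should she choose?**
She should choose Spermac: fix for 5 minutes, dry for 15 minutes at 37 °C, then give solutions A, B and C 1 minute apiece, rinsing after each.

**Why not leave slides longer in Diff-Quik?**
In Russian sturgeon, it swells even fixed heads before tails become clear, while brief dips leave tails barely visible. Plain eosin also swells heads.

**Does this hold for sterlet?**
That is unconfirmed, so she should first compare stained heads with unstained ones, looking for rounding or widening.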